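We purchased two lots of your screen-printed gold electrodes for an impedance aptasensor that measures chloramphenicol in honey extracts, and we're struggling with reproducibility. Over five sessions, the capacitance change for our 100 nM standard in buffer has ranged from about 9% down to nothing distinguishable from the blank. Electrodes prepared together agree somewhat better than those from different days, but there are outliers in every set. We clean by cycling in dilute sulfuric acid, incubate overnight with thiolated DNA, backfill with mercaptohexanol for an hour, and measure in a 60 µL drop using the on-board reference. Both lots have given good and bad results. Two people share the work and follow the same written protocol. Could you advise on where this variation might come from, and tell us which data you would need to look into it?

The likeliest source is variation in the DNA and mercaptohexanol layer, since both lots can work and electrodes prepared together agree better. Use single-use DNA aliquots, reduce them with a 100-fold excess of fresh TCEP for an hour, and incubate in a sealed humid box, because partial drying produces outliers. Make the mercaptohexanol fresh each time.

Next we would suspect the on-board reference. If it is silver, its potential depends on chloride, and acid cycling can transfer silver to the gold. Clean with external reference and counter electrodes, keep thiols on the working electrode, and hold chloride constant.

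The third candidate is drift, which could even account for the 9% response. Equilibrate until successive blanks agree within about 1%, and cover the drop or use a small cell. Match any solvent in the standard and blank.

To separate these, have each person prepare six electrodes from one lot on the same day with shared reagents, measuring half against an external Ag/AgCl reference. Run three blank exchanges before adding target. Scattered starting capacitances implicate preparation, improvement with the external electrode implicates the reference, and changing blanks indicate drift. If scatter persists, try overnight backfilling and include a scrambled DNA control. If whole sessions still differ, compare one batch at 21, 25 and 35 °C, each against its own blank. Temperature can shift an aptamer's starting fold and shrink or even reverse the capacitance response while it still binds, though yours may not behave this way.

Please send us the cleaning voltammograms, raw blank and target spectra, measurement settings, buffer composition and protocol, with results labelled by lot, date, operator and, if recorded, temperature.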